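An analyst who catches lead on beads bearing a lead-binding DNA sequence naturally assumes that the sequence did the catching. But in dilute buffer, beads with unrelated DNA catch it too, along with other metals. The DNA backbone and the support provide plenty of indiscriminate sites.

Now consider someone pulsing RNA into tiny vesicles held on beads. RNA that survives washing and digestion looks like cargo safely inside. Some is simply stuck to the beads, and appears even without a pulse. In both cases, many weak contacts on a solid imitate the designed process.

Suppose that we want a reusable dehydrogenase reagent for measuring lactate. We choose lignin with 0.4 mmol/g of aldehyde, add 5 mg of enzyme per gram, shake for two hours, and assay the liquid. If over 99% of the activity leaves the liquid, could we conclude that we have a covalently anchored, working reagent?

Notice that we would be crediting one designed interaction for everything that a whole surface does. Our aldehydes correspond to the lead-binding sequence, and the lignin to the beads. Lignin can take up most of the enzyme with no aldehydes at all, so the result would establish neither covalent attachment nor function. We could approve a nearly inactive reagent.

Here the comparison runs out, because our solid can also ruin what it holds. On lignin, sparse reactive groups can give much lower recovered activity than dense ones, even when binding looks identical. Contact with uncovered hydrophobic backbone probably costs more than extra covalent bonds, although the trend rests on little evidence.

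So begin near 1.5 mmol/g, and rank preparations by the activity of each gram of washed solid. Then make your equivalent of the unrelated DNA: quench some carrier with sodium borohydride before it meets the enzyme. If it still binds heavily and your recovery is poor, mask the lignin with a hydrophilic coating such as polyethyleneimine.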